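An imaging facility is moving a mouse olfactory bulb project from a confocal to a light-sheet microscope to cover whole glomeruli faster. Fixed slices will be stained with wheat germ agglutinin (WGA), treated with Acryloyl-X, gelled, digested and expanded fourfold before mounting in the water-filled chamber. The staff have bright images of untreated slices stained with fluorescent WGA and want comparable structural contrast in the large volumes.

The usual approach anchors fluorescent WGA like an antibody, but loses much of it.

**1. Why won't light-sheet imaging help?**

The loss precedes imaging. Having few lysines, WGA couples poorly to Acryloyl-X, however brightly it stains.

**2. What should replace it?**

Apply biotinylated WGA, then acrylamide-modified streptavidin, which locks the pattern into the gel during polymerization. After digesting and clearing out the protease, stain with a biotin-coupled fluorophore, wash and expand.

**3. Is improvement guaranteed?**

No, reports from different labs conflict. Image both preparations and a no-lectin blank at identical light-sheet settings before scaling up.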